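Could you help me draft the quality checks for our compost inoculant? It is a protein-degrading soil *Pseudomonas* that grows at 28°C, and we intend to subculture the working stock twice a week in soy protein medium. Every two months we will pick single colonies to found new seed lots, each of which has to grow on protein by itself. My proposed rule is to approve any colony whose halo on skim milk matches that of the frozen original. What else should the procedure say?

It should require more than a halo. In *P. aeruginosa* PAO1, repeated growth on casein selects rpoS mutants that clear milk normally but do poorly alone, since they lack the aminopeptidase PaAP. They can reach around a quarter of a culture in three weeks. They are thought to gain by using their neighbours' enzyme while spending less themselves, but they would make bad seed whatever their advantage. Your strain on soy might behave differently, so qualify the following screen first.

1. Obtain an rpoS null mutant of your frozen original, and run both as controls throughout.

2. Pour ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG), the only nitrogen source. Patch the controls and about 90 halo-positive colonies from a late subculture.

3. Read at 24 hours. The PAO1 procedure uses 37°C, but start at your 28°C. Treat blank or faint patches as suspected RpoS loss, provided the original grows and the null fails.

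4. Retest passing candidates in liquid NAG medium for 18 hours from an OD600 of 0.05, as partial mutants can slip through on agar. With PAO1, expect wild type to exceed 1 and nulls hardly to grow, while partial mutants can lag around 0.2.

5. Sequence rpoS in a few failures. Grow each for 24 hours, alone and mixed 1:99 with a cooperator, in M9 with 1% caseinate as the sole carbon source, and also in your soy medium. Include a few passing colonies. If your strain carries psdR, match each pair for it, since its loss speeds PAO1's growth on casein. A cheater struggles alone but outpaces its partner in the mixture.

6. If NAG distinguishes your controls, adopt it for every lot. Otherwise, substitute rpoS sequencing.

Write the release rule so that a founder colony needs a normal halo, a pass in whichever test you adopt, and good growth alone on soy protein.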